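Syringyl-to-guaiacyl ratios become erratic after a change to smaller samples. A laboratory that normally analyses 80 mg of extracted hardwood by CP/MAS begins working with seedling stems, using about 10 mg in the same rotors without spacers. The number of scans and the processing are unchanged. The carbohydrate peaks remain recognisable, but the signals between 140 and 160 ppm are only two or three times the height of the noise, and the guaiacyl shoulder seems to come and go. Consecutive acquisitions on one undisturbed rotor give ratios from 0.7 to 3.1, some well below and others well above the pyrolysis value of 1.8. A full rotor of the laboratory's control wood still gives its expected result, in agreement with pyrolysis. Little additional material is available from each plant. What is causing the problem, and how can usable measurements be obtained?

The cause is inadequate signal-to-noise. One eighth of the material gives roughly one eighth of the signal with the same noise, and dividing by a barely detectable guaiacyl shoulder makes the ratio swing widely. Scatter on an undisturbed rotor excludes differences between samples, while the control shows that the instrument is sound.

1. Centre the sample in the coil with spacers. Better still, use a probe whose rotor 10 mg nearly fills, typically 2.5 or 3.2 mm.
2. Optimise the cross-polarisation on control wood, and set the recycle delay near 1.3 times the proton T1, checking that the ratio holds.
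3. Acquire more scans, saved in blocks. Sixteen times as many gives four times the signal-to-noise, and recovering the original quality by averaging alone takes about 64 times as many.
4. Apply 50 to 100 Hz line broadening and fit with positions and widths fixed from a good pooled seedling spectrum. Sum existing repeats before fitting, since averaging noisy ratios introduces bias.

Validate the method on 10 mg of control wood packed identically, aiming for signal-to-noise of at least 20 at the shoulder and repeats within about 10%.

If that takes too long, pool about eight plants per rotor, keeping several independent pools per group. Where individual plants matter, pyrolysis is the better choice, as it needs under 1 mg per run.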